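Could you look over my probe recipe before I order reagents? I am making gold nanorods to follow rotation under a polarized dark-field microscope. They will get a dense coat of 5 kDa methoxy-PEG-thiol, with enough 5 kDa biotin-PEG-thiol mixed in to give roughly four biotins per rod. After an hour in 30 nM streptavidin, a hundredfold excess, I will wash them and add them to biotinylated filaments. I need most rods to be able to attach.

Order 3 kDa methoxy-PEG instead, keeping the biotin on 5 kDa. Among crowded chains of its own length, biotin is mostly buried, and association can drop to 10²–10³ M⁻¹s⁻¹. Occupancy follows 1 − exp(−kCt), so an hour at 30 nM would fill a tenth of the sites or fewer, whatever the excess.

Rods may behave differently from spheres, so test yours. Load at 30, 300 and 3,000 nM, wash, and match rod concentrations. Count initial landings on biotinylated glass, subtracting a blocked control and staying well below the transport limit. Use a concentration where capture plateaus.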